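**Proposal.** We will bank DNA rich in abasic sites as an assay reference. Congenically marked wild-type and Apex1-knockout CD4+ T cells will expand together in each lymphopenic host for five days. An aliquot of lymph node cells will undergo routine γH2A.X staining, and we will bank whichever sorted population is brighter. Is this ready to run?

**Review.** Variation between mice is the obvious concern, but sharing a host takes care of it. Mine is that selection relies on a response mounted by cells whose machinery you have changed. Disturb the response, and brightness stops tracking the quantity of interest. Prostate cancer cells given anti-androgens, for instance, can yield more viability-dye fluorescence without multiplying, apparently because each converts more dye.

Your deletion may push the other way. γH2A.X marks breaks and stressed forks, and cells that neither cut their abasic sites nor cycle well probably have fewer of these. You could bank nearly lesion-free DNA and discard what you wanted.

The plan needs revising. Normal proliferating T cells are strongly γH2A.X-positive, whereas Apex1 knockouts can be faint, lesion-laden and prone to apoptosis. The evidence across labs is mixed, so verify this in a pilot. Expect wild type to be brighter, and take that as replication and repair signalling. Add a division dye, sort live knockouts that have divided more than twice, and qualify each batch against wild-type DNA with an aldehyde-reactive probe.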